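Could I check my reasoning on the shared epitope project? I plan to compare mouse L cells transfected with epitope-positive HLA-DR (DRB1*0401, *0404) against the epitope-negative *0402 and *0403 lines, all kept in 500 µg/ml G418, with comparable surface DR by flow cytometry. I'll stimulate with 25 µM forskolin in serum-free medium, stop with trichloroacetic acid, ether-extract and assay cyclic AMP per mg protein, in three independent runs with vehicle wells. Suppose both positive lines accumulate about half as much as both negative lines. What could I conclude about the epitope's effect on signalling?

Your comparison is relative, so the first thing I'd consider is whether *0402 and *0403 could be raising cyclic AMP while the positive alleles do nothing. Both controls would have to roughly double the response. All four lines share transfection, G418 selection and comparable surface DR, so any general boost from those should cancel. You would need a similar allele-specific stimulation from two different sequences at positions 70–74, DERAA and QRRAE. That is possible, but less economical than an effect of the motif the positive lines share. Parental L cells would help anchor the baseline, though your allele comparison stands without them.

Stable lines can also differ through integration site or clonal history, and a twofold difference between one pair wouldn't surprise me. Two lines on each side agreeing in both direction and size makes that less persuasive. The *0404 and *0403 pair is especially useful, because those proteins differ only at position 74, within the epitope.

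You could reasonably conclude that shared epitope expression is associated with about 50% lower forskolin-stimulated cyclic AMP accumulation than closely related epitope-negative DR4 in L cells, supporting a dampening effect on this pathway. Your vehicle wells will show whether basal levels differ too. Because forskolin activates adenylyl cyclase directly, the difference doesn't require stimulation of an upstream receptor. It could reflect slower synthesis or faster removal, and repeating the assay with IBMX would test the contribution of phosphodiesterases.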